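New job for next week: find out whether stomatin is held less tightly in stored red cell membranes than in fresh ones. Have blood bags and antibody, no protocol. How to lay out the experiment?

Make ghosts from fresh and stored cells, extract them with a Triton X-100 series, and compare the percentage of stomatin released. Measure total stomatin too, because stored cells shed it in vesicles and what remains could look normally bound.

For next week, compare units under a week old with units at 35 to 42 days, ideally four or more donors each, matched for additive and leukoreduction. Following the same bags over time is better, but takes six weeks.

- Spin about 5 ml from each bag at 1,500 g for 10 minutes and keep the supernatant. Wash the cells three times in PBS, remove any buffy coat and count them.
- Lyse 1 ml of packed cells in 30 to 40 ml of ice-cold 5 mM sodium phosphate, pH 8, with 1 mM EDTA and protease inhibitors. Spin at 20,000 g for 15 minutes and wash until pale. The pellet is loose, so aspirate gently.
- Extract equal numbers of ghosts, at about 1 mg/ml protein, with 0, 0.1, 0.25, 0.5 and 1% Triton in buffered saline for 30 minutes on ice. Match by cell number or spectrin, since stored ghosts retain more haemoglobin.
- Spin at 100,000 g for 30 minutes at 4°C and resuspend each pellet to the supernatant volume in SDS buffer. Without an ultracentrifuge, 20,000 g works for a first comparison.
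- Blot equal volumes of input, supernatant and pellet for stomatin (about 31 kDa), with flotillin as a resistant control and glycophorin A as a largely extractable one.

Plot supernatant/(supernatant + pellet) against Triton concentration, using unsaturated bands and treating each donor as one replicate. Looser retention means release at lower concentrations in stored samples. Use day one to pilot the range, then process fresh and stored side by side without freezing.

If the pilot releases little stomatin even at 1%, vary the temperature, since loosely held protein can still pellet on ice. The useful temperature for red cells needs testing, so try fresh ghosts at several around 20°C, plus 37°C. Compare the groups where release just begins, holding temperature and time fixed. Insolubility even at 37°C suggests skeletal binding or aggregation.

To measure shedding, clear the saved supernatant of cells again, pellet vesicles at 100,000 g for an hour and blot them. If the curves differ, follow with sucrose flotation to distinguish lipid association from skeletal anchoring.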